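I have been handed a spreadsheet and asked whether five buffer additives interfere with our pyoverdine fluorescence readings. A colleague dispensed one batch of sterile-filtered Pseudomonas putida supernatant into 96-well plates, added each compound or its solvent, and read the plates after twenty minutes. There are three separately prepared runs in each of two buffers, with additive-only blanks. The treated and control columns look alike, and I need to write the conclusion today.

My first thought is whether this needs flasks. That matters when cells are making pyoverdine in wells, where poor aeration may restrict the controls and disguise an inhibitor. But this supernatant was filtered. Nothing is producing pigment, so the vessel has no production to limit.

I will analyze the plates as they stand. I will subtract the blanks, divide treated fluorescence by the solvent control, and calculate confidence intervals across runs for each buffer. If those exclude a meaningful shift, I will report no substantial interference at the tested concentrations.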